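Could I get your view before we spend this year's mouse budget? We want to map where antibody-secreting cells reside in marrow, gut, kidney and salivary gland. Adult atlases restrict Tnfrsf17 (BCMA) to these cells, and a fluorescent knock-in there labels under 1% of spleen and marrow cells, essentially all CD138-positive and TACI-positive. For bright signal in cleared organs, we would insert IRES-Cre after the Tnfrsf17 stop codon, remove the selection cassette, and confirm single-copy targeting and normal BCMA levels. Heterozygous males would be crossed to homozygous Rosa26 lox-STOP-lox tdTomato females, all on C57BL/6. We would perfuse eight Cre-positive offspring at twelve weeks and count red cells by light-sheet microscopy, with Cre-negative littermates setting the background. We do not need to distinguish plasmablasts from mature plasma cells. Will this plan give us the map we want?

The fluorescent knock-in is good evidence that, in adult spleen and marrow, cells currently expressing appreciable BCMA are the ones you want. Your red signal would mean something broader. Once Cre removes the stop cassette, Rosa26 drives tdTomato for life in that cell and all its descendants, so at twelve weeks you would see the accumulated history of Tnfrsf17 expression since conception.

That permanence is harmless when a plasmablast becomes a plasma cell, since you want both. Removing the selection cassette and checking targeting and BCMA levels make a disturbed locus unlikely. Bringing the reporter through the mother also keeps it away from any Cre activity during sperm development.

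What expressed Tnfrsf17 before adulthood, though? Neither adult atlases nor the adult knock-in can tell you. A brief, weak pulse in an embryonic kidney, gut or salivary progenitor could leave whole tubules, crypts or acini as bright as plasma cells. Low expression in earlier B cells could likewise label descendants that secrete nothing. I cannot say that either happens, but nothing you have excludes them, and plasma cells are so sparse in healthy kidney that even slight labelling of other cells could outnumber them.

Cre-negative littermates would reveal autofluorescence and reporter leak, but they would stay dark however much unwanted recombination occurred in their siblings. You might recognise a red tubule by its shape, whereas scattered stromal cells or lymphocytes would pass into your counts. All eight mice could agree on a false niche.

I would therefore not commit the budget to this cross. Make the insertion IRES-CreERT2 instead, give tamoxifen to adults, and image about a week later, so that labelling happens at the age your evidence covers. This keeps the brightness, although labelling may be incomplete and will miss some newly formed cells. Before the full cohort, check that an untreated Cre-positive mouse stays essentially dark, and stain sections of all four organs from an induced mouse for intracellular immunoglobulin to measure how specific and complete the labelling is.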